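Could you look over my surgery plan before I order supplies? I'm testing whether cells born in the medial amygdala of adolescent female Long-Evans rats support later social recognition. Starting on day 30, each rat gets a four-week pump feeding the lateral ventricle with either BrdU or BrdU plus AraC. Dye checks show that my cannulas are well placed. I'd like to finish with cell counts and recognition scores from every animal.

Ventricular BrdU and AraC act mainly on periventricular progenitors and appear to miss the medial amygdala, even over four weeks. The evidence is qualitative, so check in your rats. Give both groups daily intraperitoneal BrdU, leaving only AraC or vehicle in the pumps. That fixes labeling alone. Before testing behavior, calculate 1 − (mean AraC count ÷ mean vehicle count) for the amygdala and a periventricular control. Proceed if both show suppression. If only the control does, validate local infusion or change targets, since unchanged recognition would be uninformative.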